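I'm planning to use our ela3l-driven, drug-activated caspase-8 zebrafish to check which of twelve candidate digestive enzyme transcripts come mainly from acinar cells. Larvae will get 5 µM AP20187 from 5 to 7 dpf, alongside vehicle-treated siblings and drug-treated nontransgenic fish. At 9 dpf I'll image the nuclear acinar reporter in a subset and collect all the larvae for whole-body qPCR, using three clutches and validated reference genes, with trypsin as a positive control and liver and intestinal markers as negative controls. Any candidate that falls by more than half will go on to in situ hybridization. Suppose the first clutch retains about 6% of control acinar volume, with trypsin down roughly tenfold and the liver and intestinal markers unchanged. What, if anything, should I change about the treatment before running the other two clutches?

A tenfold fall in trypsin gives you enough range for the cutoff you have chosen. If acinar transcripts generally drop by about 90%, a candidate made entirely in those cells should fall to a tenth of control, and one that is 70% acinar should fall to about 37%. Anything more than roughly 56% acinar should pass. Perfect ablation would only move that boundary to 50%, a gain that is probably smaller than the variation in your qPCR.

The remaining 6% would matter if you were studying regeneration and needed to know whether new cells came from survivors or progenitors. For assigning the main source of a transcript, it just leaves a small background. Some of those cells may have appeared in the two days after drug withdrawal, and survivors could be making more enzyme RNA per cell, but your measurements at 9 dpf already include both effects. The rough agreement between reporter volume and trypsin also argues against the reporter simply being switched off, or much RNA lingering in dying cells.

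The more serious way to be misled would be for loss of the exocrine pancreas to impair nutrition and lower digestive transcripts in other organs. Unchanged liver and intestinal markers make a broad effect of that kind unlikely, and your drug-treated nontransgenic fish cover effects of AP20187 itself. An individual gut gene could still respond indirectly, but the in situ hybridization you have planned should reveal that.

A higher dose or longer exposure would therefore buy very little, while giving secondary effects more opportunity to develop. It would also mean that the first clutch was no longer a replicate of the other two. On those numbers, I am confident the treatment is doing what you need, and I would change nothing. Run the other two clutches with 5 µM from 5 to 7 dpf and collect at 9 dpf as planned.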